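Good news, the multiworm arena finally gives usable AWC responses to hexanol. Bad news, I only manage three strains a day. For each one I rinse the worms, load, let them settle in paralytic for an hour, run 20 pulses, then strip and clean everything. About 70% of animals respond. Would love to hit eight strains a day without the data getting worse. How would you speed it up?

I'd move the hour of settling off the rig and stagger the strains. While one records, have the next sitting in a dish of the same buffer and paralytic, then load it and allow about ten minutes under flow. Keep the total at an hour for every strain, because that wait is also time off food, and freshly fed worms can lack an AWC off response altogether. That may not hold for hexanol or in every lab, so test any shorter wait on your control first. Paralyzed worms can be harder to load and spread out, so if they clump, do the first 40 minutes in plain buffer and add paralytic in the arena, checking that they are still enough to track.

Next, see whether you need 20 pulses. Reanalyze your existing recordings using only the first five, eight and ten. Animals are your replicates, so extra pulses usually add little precision. If eight give the same strain differences with similar scatter, stop there, unless adaptation is part of the question.

Save the full strip and clean for the end of the day. Between strains, flush the worms out, inspect the arena and ports for stragglers, and rinse with buffer for a few minutes, leaving the odor lines primed. If worms won't flush out reliably, alternate two arenas, keeping the spare filled and free of bubbles.

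Assuming one pulse a minute, that gives five minutes to load, ten to settle, ten to record and fifteen to change over. Start a new dish every 45 minutes and eight strains will take about seven hours, including the first wait. If you need all 20 pulses, a divided arena holding two strains is the better route.

Before switching, compare the old and new routines using your control on two days. You want about 70% responding, with similar amplitudes and no extra movement. Then rotate strain order daily, keep the hexanol in sealed glass, and allow time for a control at both ends of the day so that drift doesn't pass for a phenotype.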